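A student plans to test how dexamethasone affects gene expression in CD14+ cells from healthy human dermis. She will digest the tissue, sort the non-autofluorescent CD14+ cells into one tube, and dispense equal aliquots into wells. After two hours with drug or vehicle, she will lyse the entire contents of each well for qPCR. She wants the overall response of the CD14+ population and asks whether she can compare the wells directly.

Begin by tracing how the cells in each sample were obtained. A change in average expression can be mistaken for a change in cell state whenever two isolation methods recover different mixtures.

In dermal work, the risk arises when a digest is compared with cells that have crawled out over about a day. The digest contains both CD1c+ dendritic-like and CD1c− macrophage-like cells, but the emigrants can consist essentially of the former. Direct support for this retention is limited and laboratories obtain different results, so anyone using that design should check which subsets leave their tissue and, by default, compare CD14+CD1c+ cells on both sides.

The student's design has no such selection. Drug and vehicle wells are filled from a single sorted suspension, so they start with the same mixture. Lysing everything in the well also means that no cell has to migrate or detach to be measured. An average over both subsets is exactly the quantity she wants.

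She should keep the pooled CD14+ sort, compare drug with vehicle within each donor, and report the difference as the population's response to dexamethasone.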